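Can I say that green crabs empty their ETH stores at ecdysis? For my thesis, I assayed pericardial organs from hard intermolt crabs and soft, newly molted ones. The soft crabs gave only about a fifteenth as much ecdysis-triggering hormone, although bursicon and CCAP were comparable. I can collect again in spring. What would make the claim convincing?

Verify under the microscope that every organ has its anterior and posterior bars before you extract it. Exclude damaged organs on that basis alone, and report exclusions by stage. Those bars, beside the branchiocardiac veins, hold most of the ETH and are easily missed in the fragile, nearly transparent organs of soft crabs. Incomplete recovery can lower ETH about twentyfold, mimicking 95% depletion. Bursicon and CCAP occur throughout, and a recovery control must share the target's location.

In spring, confirm the distributions by double immunolabeling, and measure the artifact by trimming bars from some intermolt organs. Compare intact organs taken immediately before and after ecdysis, stating amounts per organ, and stain spares for empty terminals.

Also bleed crabs at close intervals through emergence, expecting a brief peak near 2 nM, and check co-elution with synthetic ETH on HPLC. Multiplying nM by hemolymph volume in ml gives circulating pmol, a plausibility check that ignores clearance.

True depletion remains unproven. For unscored samples, give recovered amounts without a percentage and say that tissue loss could explain the difference.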